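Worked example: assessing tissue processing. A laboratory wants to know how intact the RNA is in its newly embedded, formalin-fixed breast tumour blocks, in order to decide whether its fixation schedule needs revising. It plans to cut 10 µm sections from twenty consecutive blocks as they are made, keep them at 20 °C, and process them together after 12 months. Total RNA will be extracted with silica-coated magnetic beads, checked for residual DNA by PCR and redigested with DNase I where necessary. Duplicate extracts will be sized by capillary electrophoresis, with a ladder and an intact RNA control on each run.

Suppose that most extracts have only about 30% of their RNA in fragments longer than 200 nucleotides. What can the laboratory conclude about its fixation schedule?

The important detail is that the tissue spends a year as cut sections at room temperature. A block protects most of its tissue within wax, but a 10 µm section is exposed to oxygen and moisture, and its RNA can fragment substantially over months. Storage therefore pushes the result in the same direction as poor fixation, and could be enough to turn acceptable RNA into the poor material seen here. Every sample shares this delay, so there is no fresh comparison to reveal its contribution. The ladder and intact control check only the electrophoresis, while the duplicates show only that the measurement is repeatable.

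The laboratory can conclude that the stored sections contain badly fragmented RNA, but it cannot tell how intact that RNA was at embedding or whether fixation was at fault. It should extract within a day or so of cutting each new block, and keep the RNA at −80 °C if it wants to size everything together. Only poor results from those fresh extracts would justify investigating the fixation schedule.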